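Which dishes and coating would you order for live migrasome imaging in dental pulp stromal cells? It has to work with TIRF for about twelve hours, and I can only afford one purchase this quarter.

Order uncoated 35 mm dishes with #1.5H glass bottoms and a 20 mm or similar viewing area, plus 1 mg of human plasma fibronectin and a little poly-L-lysine, which is cheap. MatTek, Cellvis and ibidi all sell suitable glass dishes, but check the thickness and avoid polymer bottoms for TIRF. Fibronectin is the best-established coating for migrasomes and is thin enough to keep the fibres within the evanescent field. That vial should coat well over 100 dishes.

For the first run:

1. Cover the glass with 300 to 500 µL of 10 µg/mL fibronectin in PBS for an hour at 37°C, then rinse without letting it dry. Freeze the remaining stock in aliquots.
2. Seed 2,000 to 3,000 cells/cm² and allow four to six hours for spreading.
3. Label with about 1 µg/mL fluorescent WGA, adding it to the order if needed, or use TSPAN4-GFP, remembering that overexpression increases migrasome numbers.
4. Image every five minutes at low laser power in phenol red-free medium, with focus lock, 37°C and humidified 5% CO2.

Unless you need migration trails, also try a dish with poly-L-lysine at 5 µg/cm². Bone marrow stromal cells form migrasomes at retracting edges even when stationary, and can carry more on this coating. Pulp cells may differ, so compare counts at 24 hours.

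If trails are sparse, compare 2, 5 and 20 µg/mL fibronectin, since adhesion that is too strong also slows cells. Glass-bottom eight-well chambers are the better buy if you will routinely compare treatments, although they dry out faster. Ask for free sample dishes before ordering, so you can check the fit on your stage.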